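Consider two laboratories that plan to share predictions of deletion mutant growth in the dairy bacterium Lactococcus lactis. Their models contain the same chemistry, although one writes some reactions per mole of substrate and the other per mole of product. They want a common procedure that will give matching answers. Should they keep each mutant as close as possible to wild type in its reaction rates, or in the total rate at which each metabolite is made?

The telling detail is that the same reactions appear at different scales. Doubling a reaction's coefficients halves its flux and so alters its weight in a sum of flux changes. In yeast, rescaling can reverse lethality calls from linear minimization of metabolic adjustment. For modest differences between bacterial models, it is a risk to check.

A metabolite's production rate, or turnover, multiplies coefficient by flux, so the scale cancels. After splitting reversible reactions into nonnegative directions, calculate tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for each intracellular metabolite, where S is the stoichiometric matrix. Minimize Σₘ|tₘ(v) − tₘ(w)| between mutant v and wild type w under steady-state, bound and deletion constraints. Watch for opposing fluxes that inflate turnover, and try several plausible references.

To verify the setup, rescale a few competing reactions by factors from 0.01 to 100, dividing their bounds and reference fluxes to match. The optimal turnover distance should hold, although this says nothing about biological accuracy. The laboratories should adopt the second option, share their references and compare optimal ranges in common units.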